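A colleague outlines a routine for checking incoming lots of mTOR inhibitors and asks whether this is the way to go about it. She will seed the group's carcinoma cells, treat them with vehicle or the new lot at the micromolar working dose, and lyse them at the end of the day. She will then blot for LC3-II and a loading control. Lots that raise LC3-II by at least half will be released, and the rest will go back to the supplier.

Find out which way a trusted lot moves LC3 at your dose and time before writing a pass rule, and add phospho-S6 to the blot. Active drug can lower LC3. In RCC4 renal carcinoma cells, 40 µM temsirolimus lowers LC3-II at 9–16 hours while S6 phosphorylation is lost, so your rule would send good material back. Autophagy both makes and destroys LC3-II, and the fall probably reflects faster autophagosome clearance. Other cells and drugs may go either way, so check yours whatever their basal autophagy.

I would revise the routine as follows.

1. Treat cells with vehicle or a trusted lot at the working dose and time, each with and without chloroquine. Keep co-treatment short, since temsirolimus and chloroquine at 40 µM each kill RCC4 cells by 18 hours.

2. Blot for LC3-II, phospho-S6, total S6 and your loading control. Judge phosphorylation in the lanes without chloroquine, which can partly restore it. If phospho-S6 persists, check the drug and dosing before interpreting LC3.

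3. If you also want to know whether flux increases, add chloroquine for only the last 2 hours. Subtract LC3-II without chloroquine from LC3-II with it, separately for drug and vehicle. Greater accumulation with drug supports higher flux. Less suggests reduced formation at that time, though earlier rapid clearance could have used up LC3. Use the blot here, as chloroquine alone can make every cell punctate.

4. Run the trusted lot at least three times without chloroquine, and set acceptance limits from its LC3-II change relative to vehicle.

5. Test each incoming lot under the same conditions. If the trusted lot reproducibly raises LC3-II, keep requiring a rise. If it lowers LC3-II, release a new lot when its drop is within your limits and phospho-S6 is lost with total S6 unchanged.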